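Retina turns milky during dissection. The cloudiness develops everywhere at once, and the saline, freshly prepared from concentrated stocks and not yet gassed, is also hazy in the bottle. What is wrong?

The saline has almost certainly precipitated. Ungassed bicarbonate saline is alkaline, so calcium comes out as carbonate or phosphate, especially when concentrated stocks meet. The retina is then sitting in a fluid that is alkaline, short of calcium and poorly oxygenated, which can cloud it all over. Spreading depression would instead travel across it as a front.

Discard that batch and start with about 90% of the final water. Add everything except calcium and magnesium, bubble with 95% oxygen and 5% carbon dioxide for 15 to 20 minutes, then add those two slowly while stirring and make up to volume. Store them separately from the bicarbonate and phosphate stocks. The saline should be completely clear, at pH 7.3 to 7.4, and kept gassed throughout the dissection.

To confirm the cause, gas a sample of the hazy batch. If it clears, the problem was pH. If it does not, or the new batch also clouds, check the dilutions and remake any stock that is cloudy or has crystals. Check osmolarity too, which should be about 280 to 310 mOsm for birds and mammals.

Don't rescue the saline by filtering, because that removes the precipitated calcium, and start again with a fresh retina. If you need to dissect without carbogen, use an oxygenated HEPES-buffered saline at pH 7.4.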